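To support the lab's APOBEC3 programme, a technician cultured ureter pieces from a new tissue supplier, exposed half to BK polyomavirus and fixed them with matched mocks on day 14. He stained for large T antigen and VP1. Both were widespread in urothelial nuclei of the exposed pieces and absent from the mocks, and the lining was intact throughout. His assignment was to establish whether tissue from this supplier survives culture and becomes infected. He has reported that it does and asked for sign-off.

A two-week endpoint causes trouble when it is used to decide whether infected urothelium makes APOBEC3. That response comes with late cell damage and extrusion, mainly in adjacent cells lacking viral antigen, and calls for fixation at about day 21. This assignment concerns only tissue survival and infection. Viral proteins are readily detectable by day 14, so his endpoint suits the question and the ordinary review applies.

First, confirm from the records that exposed and mock pieces were matched by donor, cultured side by side and stained in the same run. This rules out handling as an explanation for the difference.

Second, look at the morphology. A continuous, multilayered lining with healthy nuclei in the mocks supports the claim that the tissue tolerates transport and two weeks of culture.

Third, check where the stain lies. Both viral proteins should be chiefly nuclear, and the signal should extend beyond cut edges and folds, where artefacts collect. The widespread nuclear pattern he describes, together with clean mocks, is what specific staining looks like.

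Fourth, read the two markers together. Large T antigen shows early viral gene expression, and widespread nuclear VP1 shows progression to late gene expression. Extrusion need not have begun for either reading to hold.

Fifth, record the proportion of positive urothelial nuclei in systematically chosen fields at several levels, keeping donors separate. File this with representative images and the virus lot so that later deliveries can be compared with it.

Finally, make sure that the wording matches the measurements. His report says that the tissue survives culture and becomes infected, and both statements follow directly from the sections. Once these routine checks are recorded, it can be signed off as written. Repeating the work with another week of culture would use scarce tissue on a question he has already answered.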